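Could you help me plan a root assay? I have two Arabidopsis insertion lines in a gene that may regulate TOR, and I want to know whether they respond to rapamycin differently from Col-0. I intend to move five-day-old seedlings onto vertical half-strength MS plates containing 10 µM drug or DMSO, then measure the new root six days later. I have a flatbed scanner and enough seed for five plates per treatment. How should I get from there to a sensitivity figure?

The length you measure on day six is built from six daily stretches of growth, and the drug may have affected only the first ones. On solid medium, inhibition by 10 µM rapamycin can vanish after one or two days. Precipitation is a possible but unproven explanation. A root slowed by 30% for two days would finish only about 10% short, so your lines could differ and still look alike.

Set the experiment up to keep those days separate.

1. Pour plates shortly before use and store them in the dark. Keep DMSO equal throughout, say 0.1%, and put all three genotypes on both media. Going above 10 µM may just add precipitate.
2. Mark every root tip on the back of the plate at transfer and every 24 hours for six days, looking for precipitate as you go. This is the essential step, because an unmarked final scan cannot tell you when growth happened.
3. Scan with a ruler at the end and trace between successive marks.
4. For each genotype and day, calculate R = mean increment on rapamycin / mean increment of that genotype on DMSO. Avoid cumulative lengths, which carry the early deficit forward.
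5. Plot R by day, with uncertainty from replicate plates.
6. Fix one window for all genotypes, ideally from a pilot. If R returns towards 1, take the early interval, probably 0–48 hours, and report recovery time separately. If it settles at a low plateau, use the plateau or total growth.
7. Test the genotype-by-treatment interaction on log growth in that window, accounting for plate, and show the complete curves.

Include AZD-8055 at about 0.6 µM, which should roughly halve growth and keep acting. Recovery on rapamycin alone would point to the compound. To claim altered TOR sensitivity, compare the AZD-8055 concentrations that halve growth across a 0.03–10 µM series.

Evidence for the fading is narrow, so let your own time course decide the window.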